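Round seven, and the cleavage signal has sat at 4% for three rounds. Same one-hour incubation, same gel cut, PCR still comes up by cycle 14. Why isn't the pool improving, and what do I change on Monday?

Most likely, the selection is no longer distinguishing catalysts from background. Breakdown during the hour, or uncleaved material trailing into your gel cut, can supply enough template to keep PCR coming up at cycle 14. On Monday, test that before running round eight.

Run the naive and round seven pools side by side, with and without cofactor, sampling at 0, 10 and 60 minutes and overnight. Cut the product position from the one-hour lanes and compare recovery by qPCR, including a blank gel slice and a no-template control. Then act on the pattern:

1. If both pools cleave similarly, the 4% is background. Replace reagents to exclude RNase, lower the pH or metal concentration if either is high, and shorten the incubation. Signal already present at time zero means you should repurify the full-length pool immediately before selection.
2. If recovery is similar with and without cofactor despite a difference in cleavage, carryover or sequences that migrate at the product position are winning. Denature thoroughly, cut a narrower band against a product marker, and purify it on a second gel. Early amplification in the blanks calls for fresh PCR reagents and a clean rig.
3. If round seven clearly beats the naive pool and keeps cleaving overnight, you probably have slow catalysts. Mutagenize at about 1 to 2% per position, then step the incubation down to 10 minutes and later 1 minute as activity rises.
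4. If cleavage reaches 4% quickly and stops, suspect misfolding. Recover the uncleaved fraction, heat it, refold and react again. A second burst supports this, so add a consistent refolding step before introducing the cofactor.

With a DNA pool, salt carried into the loading buffer can keep intact G-rich strands folded in urea, so they run like product and can even look cofactor dependent. Before acting on 2 to 4, elute the band, heat it without salt and rerun immediately. If it returns to full length, quench each round with excess EDTA, ethanol precipitate, wash with 70% ethanol, and load straight after five minutes at 90 °C in salt-free loading buffer.

Stop each PCR before it plateaus, since overcycling favors short parasites, and keep half of every pool. If two corrected rounds bring no gain, sequence rounds four and seven to look for enriching families, then restart from the earlier pool with the cleaner partition.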